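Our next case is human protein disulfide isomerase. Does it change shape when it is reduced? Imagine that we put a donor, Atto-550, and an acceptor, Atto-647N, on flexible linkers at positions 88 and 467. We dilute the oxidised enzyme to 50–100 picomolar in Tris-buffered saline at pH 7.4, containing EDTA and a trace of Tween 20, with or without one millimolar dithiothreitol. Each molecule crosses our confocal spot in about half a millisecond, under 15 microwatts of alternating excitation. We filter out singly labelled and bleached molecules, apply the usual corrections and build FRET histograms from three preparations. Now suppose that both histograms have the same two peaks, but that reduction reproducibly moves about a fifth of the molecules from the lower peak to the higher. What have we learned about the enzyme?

If I were wrong to call this a shape change, I would suspect that dithiothreitol had altered the dyes in a way the corrections missed. At one millimolar, though, even diffusion-limited collisions during a lifetime of a few nanoseconds would quench by roughly a few percent at most. That would nudge the peak positions, and it would hardly transfer a fifth of the molecules between fixed peaks.

Could longer dark states do it? These dyes are not prone to the thiol adduct switching seen with Cy5, and the illumination is modest and brief. Alternating excitation rejects molecules with a persistently dark dye. Brief acceptor blinking would smear events towards lower FRET, opposite to the observed change, while donor blinking would mainly cost photons. I can't get an artefact of the right size or pattern from either.

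I conclude that the enzyme occupies at least two conformational ensembles in both redox states, and that reduction shifts about a fifth of the population towards the one in which positions 88 and 467 are closer. It does change shape, by rebalancing arrangements it already adopts, although this one distance doesn't tell me that the whole protein becomes more compact.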